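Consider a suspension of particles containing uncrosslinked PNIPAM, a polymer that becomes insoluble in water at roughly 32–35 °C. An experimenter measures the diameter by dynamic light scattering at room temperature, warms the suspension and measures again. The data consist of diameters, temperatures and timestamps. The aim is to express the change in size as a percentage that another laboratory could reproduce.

Begin with how the hot particles form. They appear to break up and reorganise at the transition, and faster heating may nucleate more globules. Sharing a fixed amount of material among N globules gives a diameter proportional to N^(−1/3), so more globules means smaller ones. This mechanism is tentative, but the resulting sizes persist in water.

The hot diameter is therefore a function d(r) of heating rate r, and the reduction is

R(r) = 100 × [1 − d(r)/cold diameter].

For a staircase, r equals step size divided by ramping, holding and reading time. Lengthening the holds lowers r, raises d and can push R close to zero.

It follows that two runs are needed. Measure R by jumping from 25 to 60 °C at about 10 °C/min or faster, and find the transition separately with 1 °C steps. To connect them, run several rates at one concentration, resetting at 25 °C, and fit d = a − b·log₁₀(r). This empirical form has limited support, so inspect your fit.

Salt adds a time dependence, since aggregation can proceed for hours. Read promptly, and state the achieved rate, weighting, medium and time since heating alongside R.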